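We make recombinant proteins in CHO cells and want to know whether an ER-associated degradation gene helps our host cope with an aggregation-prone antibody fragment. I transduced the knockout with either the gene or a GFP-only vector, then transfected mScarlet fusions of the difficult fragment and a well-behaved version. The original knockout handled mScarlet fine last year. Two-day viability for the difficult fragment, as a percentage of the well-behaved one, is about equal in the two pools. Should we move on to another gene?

Look at your denominators before dropping it. If the well-behaved fragment also kills the deficient pool, equal percentages could be covering a substantial rescue. Last year's result does not clear your controls, because a knockout can become sensitive even to a fluorescent protein after receiving a GFP vector. That warning rests on narrow evidence from fibroblasts, so measure it in your pools.

Run both fusions again beside mScarlet alone and a mock containing only transfection reagent. Including untransduced knockout and wild-type cells will expose any vector effect. Read dye exclusion at 48 hours, gating on red cells except in the mocks, and verify the outcome using common gates.

The decisive step is to divide each construct's viable fraction by the mock value from the same pool, for the controls as well. Check that the mocks themselves are comparably healthy.

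Switch to an mScarlet denominator only if it stays close to one in every pool. If the controls fall in the deficient pool and recover with the gene, keep the mock denominator and keep studying the gene, since it probably helps cells bear expression generally. Toxicity peculiar to the difficult fragment requires a gap between the two fusions.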